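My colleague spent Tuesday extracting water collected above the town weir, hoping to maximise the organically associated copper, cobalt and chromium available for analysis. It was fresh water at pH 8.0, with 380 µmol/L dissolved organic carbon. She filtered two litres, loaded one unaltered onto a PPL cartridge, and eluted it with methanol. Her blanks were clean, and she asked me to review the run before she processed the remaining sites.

Her handling was careful, but she should take the filtrate down to pH 2 with trace-metal-grade HCl before loading. Sparing the complexes from acid let most of them, still charged, run into the waste bottle. Catching about four times as much organic matter outweighs the dissociation, giving roughly twice the copper, four times the cobalt and tens of times the chromium. These are approximate freshwater expectations, which she should check with replicates and blanks under both conditions. Her results will then describe metal extractable by PPL at pH 2, without establishing its native form.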